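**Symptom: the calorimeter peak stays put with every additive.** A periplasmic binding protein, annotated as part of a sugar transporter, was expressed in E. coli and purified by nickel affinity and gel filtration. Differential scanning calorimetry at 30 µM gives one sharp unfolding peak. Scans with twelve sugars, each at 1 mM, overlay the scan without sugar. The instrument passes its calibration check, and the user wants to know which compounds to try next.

**Likely cause.** The protein may still hold a sugar from the host. Such preparations can ignore their true ligand at millimolar concentration, then shift by around 10 °C once stripped. Equilibrium theory says excess sugar should stabilise them anyway, but that is no safe reason to skip stripping.

**Remedy.** Dialyse against four successive buffer changes with vigorous stirring. One change can fail because released sugar rebinds before escaping. Then rescan the same twelve sugars at 1–2 mM against a fresh protein-only baseline, before adding other sugars.

**If nothing moves.** Unfold in 6 M guanidine hydrochloride, refold through two dialyses, and filter. Check for a cooperative transition and rescreen. Only then try other compound classes.

**Confirmation.** Follow shifts of about 2 °C or more with isothermal titration calorimetry, since shift size predicts affinity poorly.

**Caution.** This advice rests on few proteins, and carryover is inferred from recovered binding. A lower baseline melting temperature after dialysis supports the diagnosis, and mass spectrometry can test occupancy directly.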